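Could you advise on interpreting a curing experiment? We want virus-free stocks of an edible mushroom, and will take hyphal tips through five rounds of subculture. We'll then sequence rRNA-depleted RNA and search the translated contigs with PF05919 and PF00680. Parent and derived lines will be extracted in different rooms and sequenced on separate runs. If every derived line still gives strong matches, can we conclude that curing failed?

Carryover from the parent is the obvious fear, but separate rooms and runs make it an unlikely explanation.

I'd look harder at using a family-level match as a yes-or-no diagnosis. A test developed from a mixed reference collection responds to all parts of the mixture. If one part resembles something native to the host, the signal can persist after the intended target has gone.

Your target is viral RNA-dependent RNA polymerase (RdRp), but the sequences behind both profiles have included reverse transcriptase (RT) relatives. Many fungi encode such proteins in mitochondrial group II introns, whose transcripts can appear in your libraries and which subculturing would not be expected to remove. If your strain has them, cured lines could stay positive, and you would discard the very stocks you wanted.

Strong matches to these profiles would not, by themselves, show that any RNA virus remains. Start with a tree of each source alignment, labelling its branches from proteins of known function. If there are both RdRp and RT groups, turn each into a profile and compare every hit's two bit scores. Pursue those that score higher as RdRp, and leave close calls open, using withheld RTs and RdRps to judge what is close. Even with a clean release, exclude strong BLAST matches to RT. Call a line still positive when a surviving protein has two more kinds of support, for example a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp.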